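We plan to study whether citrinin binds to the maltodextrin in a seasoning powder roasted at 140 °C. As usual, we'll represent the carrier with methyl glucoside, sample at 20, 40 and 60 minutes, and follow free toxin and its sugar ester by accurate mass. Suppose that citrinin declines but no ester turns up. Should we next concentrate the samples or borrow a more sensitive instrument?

Both ideas assume that your proxy makes the same products as the real ingredient. Related compounds need not do so, and the disappearance of a reactant doesn't tell you where it went. Better detection helps little if it went elsewhere.

With citrinin, your proxy is known for exactly the pattern you describe: toxin vanishes and identifiable conjugates barely appear. No cause has been established. You could spend weeks on sensitivity and then dismiss binding without ever having tested maltodextrin.

Set methyl glucoside aside and heat the actual carrier, with soluble starch beside it. Starch forms conjugates, while for maltodextrin that is only a reasonable suspicion, which this pairing should test. Dry 200 µg citrinin onto 100 mg of each, heat for 60 minutes, then give each 2 mL water and 100 µL heat-stable α-amylase for half an hour at 95 °C.

The intact ester is a poor target even then. Look for the dehydrated, decarboxylated series at m/z 369.154, 531.207 and, less certainly, 693.260. Accept peaks that elute before citrinin, exceed the digested carrier blank more than twofold, and are absent from citrinin heated alone.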